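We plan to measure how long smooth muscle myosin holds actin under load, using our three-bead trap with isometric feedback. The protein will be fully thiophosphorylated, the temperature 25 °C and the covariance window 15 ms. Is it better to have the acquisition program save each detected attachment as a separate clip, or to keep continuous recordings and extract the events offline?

Loss of activation during recording is a common fear, but thiophosphorylation resists phosphatases.

Clipping, however, lets a surrogate measurement decide where things finish, and throws away what lies between. Should the surrogate falter partway through, you get fragments and lose the evidence that they belong together.

With cardiac myosin under feedback, covariance can briefly rise all the way to its unbound value during an attachment. The cause is unsettled, so for your myosin this is only a suspicion. If it applies, you would underestimate how long the motor bears load.

Keep continuous recordings, and look for covariance gaps through which the motor bead stays loaded. If there are none, no correction is needed. Otherwise, before filtering or measuring, merge across those that are both shorter than 30 ms, twice your window, and lacking any return of force to baseline. Check against clear detachments that your feedback relaxes force fast enough to expose a real gap, then overlay the merged events on the force trace, where load should persist across each join.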